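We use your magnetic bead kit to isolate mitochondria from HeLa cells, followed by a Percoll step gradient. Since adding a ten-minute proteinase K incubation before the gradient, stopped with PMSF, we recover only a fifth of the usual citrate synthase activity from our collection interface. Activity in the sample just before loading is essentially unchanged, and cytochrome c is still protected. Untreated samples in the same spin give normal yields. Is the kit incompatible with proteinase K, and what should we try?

The kit is probably fine, so look below your usual interface first. Proteinase K can make intact mitochondria band denser, probably by releasing light membranes from other organelles that act as floats, though this needs confirming in HeLa. Preserved citrate synthase activity and protected cytochrome c argue against destruction before loading. Digestion may also release microbeads, but that is unlikely to move the band. Other possibilities are clumping, or continued digestion making the mitochondria leak during the spin.

Run treated and untreated samples again with a denser bottom step to catch a shifted band, for example isotonic 50% Percoll beneath 35% and 25%. Assay every fraction, including the load zone and pellet, for citrate synthase with Triton. Activity at a lower interface suggests a density shift, activity in visible clumps suggests aggregation, and activity that stays soluble after dilution and 10 minutes at 12,000 g indicates leakage.

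If the band has simply moved, collect it there and recheck ER contamination and cytochrome c protection, since position alone proves neither purity nor damage. For clumping, load a more dilute, gently resuspended sample. For leakage, reduce the protease, stop with fresh 2 mM PMSF and wash before loading.

Alternatively, move digestion after the gradient, which should let you keep your usual interface. Wash out the Percoll, digest on ice, add PMSF and recover by centrifugation, since magnetic capture may no longer work. To check, put a treated aliquot back on the magnet.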